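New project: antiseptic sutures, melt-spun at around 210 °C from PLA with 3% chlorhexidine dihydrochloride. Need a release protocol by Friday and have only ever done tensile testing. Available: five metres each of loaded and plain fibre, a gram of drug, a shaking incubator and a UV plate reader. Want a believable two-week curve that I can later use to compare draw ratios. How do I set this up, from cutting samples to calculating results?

Use complete medium replacement at 37 °C and 100 rpm in 10 mM Tris, pH 7.4, since PBS can precipitate chlorhexidine.

- Weigh five loaded and three plain 20 cm lengths, record diameters, and submerge each in 1.5 mL in polypropylene tubes.
- Replace the medium at 1, 4 and 24 hours, then days 2, 4, 7, 10 and 14.
- Read 200 µL at 255 nm in UV-transparent plates against 1 to 40 µg/mL standards, subtracting plain fibre readings. Incubate a standard to check losses.
- Measure fresh and spent fibre content by dissolving in dichloromethane and extracting into dilute acetic acid, checking spiked recovery.
- Sum concentration times 1.5 mL across samplings and plot as a percentage of measured loading.

Expect slow release. Pilot overnight, adding fibre if readings are weak. Spinning heat may inactivate chlorhexidine or alter its solubility, so compare powder heated at 210 °C for five minutes with unheated powder for solubility in Tris, and arrange an antibacterial check.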